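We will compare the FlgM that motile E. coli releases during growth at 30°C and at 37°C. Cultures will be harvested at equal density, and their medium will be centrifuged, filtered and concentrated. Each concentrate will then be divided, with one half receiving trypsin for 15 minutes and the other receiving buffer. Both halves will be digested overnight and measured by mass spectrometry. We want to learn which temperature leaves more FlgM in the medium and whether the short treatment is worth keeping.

Most analysts would first compare FlgM intensities between temperatures, treating the two halves of each concentrate as preparations of the same material. That is the correct analysis here.

It would be unsafe if trypsin were added to washed, living cells. In that design, soluble exported proteins can appear only in the treated sample, despite overnight digestion of the control. Trypsin may stimulate export, free cell-associated protein, or produce peptides that survive cell removal better. Which explanation holds is unresolved, but the difference cannot be taken as proof of surface location.

In our design, cell removal and filtration are finished before the sample is divided. Both halves start with the same accumulated protein, and the enzyme has no cells to act on. We therefore expect FlgM in both and will proceed as follows.

1. We will grow independent cultures at each temperature and concentrate equal volumes of medium by the same factor.
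2. After the short treatment, we will give both halves fresh trypsin for about 20 hours and handle them identically.
3. We will quantify the same FlgM peptides in every run and average repeat injections, since the culture is the unit of replication.
4. We will inspect ribosomal proteins and elongation factor Tu at each temperature. If FlgM tracks these markers, we will report that lysis may contribute.
5. We will calculate log2(pretreated intensity / buffer intensity) for each culture. A consistent departure from zero will be read as an effect on digestion. If it is negligible, we will drop the short treatment from future work.
6. We will compare mean log2 intensities between temperatures within each preparation and give a confidence interval for the difference.

The result will be reported as relative FlgM abundance in spent medium. No additional controls for protease-dependent release from cells are needed.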